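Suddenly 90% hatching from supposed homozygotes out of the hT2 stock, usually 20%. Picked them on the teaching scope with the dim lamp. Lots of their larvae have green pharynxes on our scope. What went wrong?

You most likely picked heterozygotes whose GFP was invisible under the dim lamp. True homozygotes lack the marked hT2, so they cannot produce green larvae by selfing. Discard those counts.

However, 90% is too high for normal hT2 heterozygotes, which lose roughly two thirds of their embryos, mostly to aneuploidy. Either dead eggs were missed in the count, or the balancer has broken down. Mating with green males could also give green larvae, but suspect that only if you picked adults and see many sons.

Check the mothers on your good scope if you still have them. Then single about ten green L4s from the stock, count their eggs after a short lay, and recount the next day. Keep lines that give many dead eggs and some non-green offspring that are homozygous by PCR. If they all hatch at around 90%, or the non-green worms carry the wild-type allele, thaw an earlier stock or rebalance.

For the repeat, pick non-green L4s on the good scope with the room darkened and a green sibling in view for comparison. Recheck them the next day, exclude any plate with green larvae, and genotype the mothers once they finish laying.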